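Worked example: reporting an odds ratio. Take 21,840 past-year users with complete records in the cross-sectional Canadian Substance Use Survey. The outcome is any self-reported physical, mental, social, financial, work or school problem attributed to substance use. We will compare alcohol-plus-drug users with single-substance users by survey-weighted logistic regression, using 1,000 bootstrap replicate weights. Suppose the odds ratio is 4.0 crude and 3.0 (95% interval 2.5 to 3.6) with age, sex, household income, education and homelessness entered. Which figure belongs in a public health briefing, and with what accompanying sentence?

If this briefing proved misleading despite correct weighting, the cause would probably be something the bootstrap cannot see, such as omitted health status. Less healthy people may both use more substances and report more harm. To erase an odds ratio of 3.0, though, health would need strong links to both, roughly threefold each for a common outcome, beyond the covariates already entered. Some inflation is plausible, but a complete explanation is unlikely. Current poor health is also partly your outcome, so adjusting for it could remove real harm. I would keep that as a sensitivity analysis.

The likelier error comes when someone rewrites the result as "combining substances triples the risk". If harm affected, say, 10% of single-substance users, tripled odds would mean 25%, or 2.5 times the prevalence. Heavier consumption could also contribute, which limits causal claims but leaves the description valid.

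Use the adjusted 3.0, keeping the crude 4.0 for a supporting table. I would write: "Among people who used substances in the past year, those using both alcohol and drugs had three times the odds of reporting a related problem compared with those using one substance (odds ratio 3.0, 95% interval 2.5 to 3.6), after accounting for age, sex, income, education and homelessness, although this survey cannot establish cause."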